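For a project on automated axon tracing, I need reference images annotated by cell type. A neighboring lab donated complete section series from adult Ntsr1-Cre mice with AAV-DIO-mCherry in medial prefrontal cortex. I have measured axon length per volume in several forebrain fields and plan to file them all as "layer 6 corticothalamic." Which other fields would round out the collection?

That annotation could teach your software the wrong cell type. In prefrontal cortex, Ntsr1-Cre may label a few layer 5a neurons that richly supply accumbens (GN220), or largely layer 6 corticothalamic neurons with some in layer 5 (a line listed as GN209). Findings differ across labs, and the founder's role is untested, so verify this material.

Ask the donors which line they used. Counterstain the injection site: FoxP2 marks layer 6, and layer 5a separates the calbindin and Ctip2 bands. Then immunostain mCherry, photograph both accumbens and thalamus, and annotate what you actually find.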